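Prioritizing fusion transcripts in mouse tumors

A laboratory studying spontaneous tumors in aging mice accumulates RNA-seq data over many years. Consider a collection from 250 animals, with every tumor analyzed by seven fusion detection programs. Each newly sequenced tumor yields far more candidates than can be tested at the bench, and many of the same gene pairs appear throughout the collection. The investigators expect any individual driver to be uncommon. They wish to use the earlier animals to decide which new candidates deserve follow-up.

Agreement should be assessed before frequency. When all reports are pooled, one error-prone program can make a true driver appear to be a widespread artifact.

Record which programs support each pair in every tumor, and initially require three of the seven. A pair's frequency is the fraction of earlier mice meeting that requirement within one sample. Discard pairs above a cutoff comfortably exceeding the commonest driver's prevalence, starting at 10%. When a pair recurs in only one program, discount that vote and judge the remaining support. Because this counting rule rests mainly on reasoning, verify that it retains confirmed fusions.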